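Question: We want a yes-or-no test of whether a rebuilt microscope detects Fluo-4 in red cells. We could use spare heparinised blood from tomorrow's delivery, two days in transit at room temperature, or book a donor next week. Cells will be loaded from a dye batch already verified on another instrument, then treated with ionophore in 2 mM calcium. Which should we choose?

Model answer: Faulty dye would be the usual worry, but this batch is verified.

The delivered blood will have waited without stabilisation, and such samples can move away from their initial state. Certain bacterial ribosomes, isolated singly, later appear in pairs, probably by associating after purification. In warm heparin, red cells can develop a raised resting calcium signal, probably through fuel depletion. Results differ among laboratories, so a study of resting levels should ship in citrate-phosphate-dextrose-adenine at 4°C and check against fresh blood.

That drift misleads only when the initial level is what we want to know. Here the ionophore deliberately floods the cells with calcium, overriding whatever baseline they arrive with. Bright cells will show that the microscope detects the dye, whether or not transit has affected them. Use tomorrow's heparinised blood, with its shipping unchanged.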